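More gold-labelled antibody, fainter test line: I've been reading about rapid strips that use one antibody for both detection and capture. The detector reaches the target first and probably covers the sites that capture needs. What I take from this is that strengthening one binder can shut out another.

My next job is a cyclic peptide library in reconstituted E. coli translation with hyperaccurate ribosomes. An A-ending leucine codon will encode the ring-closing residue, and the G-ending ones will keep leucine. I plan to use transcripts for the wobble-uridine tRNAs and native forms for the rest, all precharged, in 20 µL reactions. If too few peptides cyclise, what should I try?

I too have unequal binders approaching one site, and the advantaged one can occupy it whatever I intended. My native tRNAs correspond to the detector, and my ring-closing transcript to the capture antibody. Leucine could land at the closure position, leaving linear peptides that I'd blame on the chemistry. But the advantage here probably comes from tRNA modifications, so I can remove it instead of merely lowering the dose.

I'll switch all the leucine isoacceptors to transcripts, since an even field divides codons more cleanly. My ribosomes won't stop native invaders alone: they refuse G:A at the third position but accept anticodon C opposite A. Unnatural residues can upset the balance again, so I'll start at 10–15 µM per tRNA, check product masses for leucine substitution, and raise the ring-closing tRNA toward 30 µM if it still loses.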